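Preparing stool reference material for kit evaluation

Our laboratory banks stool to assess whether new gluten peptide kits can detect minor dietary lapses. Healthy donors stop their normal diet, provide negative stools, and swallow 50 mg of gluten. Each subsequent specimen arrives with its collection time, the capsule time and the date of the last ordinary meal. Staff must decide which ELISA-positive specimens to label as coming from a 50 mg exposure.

1. Confirm that more than a week without gluten preceded the capsule, however early the stools turned negative. Normal diets supply grams of gluten, whose peptides can re-emerge after several negative days. Schedule two weeks where possible, as a cautious but unproven margin.

2. Homogenise each bowel movement and assay at least two portions, because peptides may be patchily distributed.

3. Date each positive from both exposures, since either could be responsible. Allow the diet at least 8 days and the capsule 0.5 to 3 days.

4. Apply the 50 mg label only when the capsule's window alone fits. Label specimens fitting both "indeterminate, possible carryover" and keep them out of that panel. Otherwise, a kit could get credit for finding a trace dose when it found last week's bread.

5. Never waive step 4 for a low reading. Late dietary peptides and a fresh small dose give similar concentrations.

6. Periodically follow donors through the same screening and collection without a capsule. The windows come from limited capsule data, and ordinary food may behave differently.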